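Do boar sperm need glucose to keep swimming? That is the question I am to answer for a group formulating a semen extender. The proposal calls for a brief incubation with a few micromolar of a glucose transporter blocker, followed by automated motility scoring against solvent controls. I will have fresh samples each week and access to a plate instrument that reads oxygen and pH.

Oxygen consumption recorded without glucose cannot fall because glucose import has been blocked. That gives me a way to see whether the drug does something else that might slow swimming.

I have reason to ask. WZB117 lowers respiration at 1 µM in activated human CD4+ T cells during short serum-free assays, far below the 100 µM that fully stops glycolysis. Labs don't all agree, and I can't assume sperm behave alike, so I'll test ours.

I'll start with baseline oxygen and acidification rates in 1 mM glutamine medium without glucose, serum or bicarbonate. Then come 24 minutes with solvent or 1, 5, 12.5, 25, 50 or 100 µM blocker in separate wells, glucose to 1 g/L, and 2-deoxyglucose to 4.5 g/L to identify glycolytic acid. I'll repeat this under motility assay conditions.

Against simultaneous controls, a useful dose must largely prevent the acidification rise, spare viability, and leave respiration unchanged before glucose and unreduced after. Without such a dose, I won't call slower swimming glucose dependence. I'll try omitting glucose and adding it back.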